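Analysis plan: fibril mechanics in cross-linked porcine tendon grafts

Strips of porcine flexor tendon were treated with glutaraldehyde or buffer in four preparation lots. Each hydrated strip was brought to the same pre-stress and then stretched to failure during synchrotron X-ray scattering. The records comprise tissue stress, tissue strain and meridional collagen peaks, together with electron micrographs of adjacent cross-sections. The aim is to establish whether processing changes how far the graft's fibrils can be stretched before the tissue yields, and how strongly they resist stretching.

Choice of scale. We will first estimate the group difference in D₀, the D-period at pre-stress, and express it as a fraction of control extension to yield. If that fraction is negligible, we will compare conventional strain, (D − D₀)/D₀. Otherwise, absolute D will be the primary scale, and stress will be plotted against it for every strip.

Rationale. Native tendon gains only about 2–2.5 nm in period before yielding, and concentrated methylglyoxal, another cross-linker, can lower the starting period by 1–2 nm. Such a shift makes recovery of lost length look like additional reach. Those magnitudes rest on limited rat-tail evidence and may not apply to our grafts, so we will measure the shift directly. Using D − D₀ would retain it, and applying the control baseline throughout could assign negative strain to loaded strips.

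Endpoint. D_yield will be read at tissue yield, defined by a 0.2% strain offset. Peaks will be examined there for broadening or splitting. Split peaks will be fitted with two Gaussians, representing loaded and relaxing fibrils.

Primary comparison. With Δ denoting processed minus control, we will report all three terms of Δextension = ΔD_yield − ΔD₀ with 95% confidence intervals. A conclusion that processed fibrils attain a longer period will require support from ΔD_yield itself. Percentage strain will be a secondary description of extension from the mounted state.

Stiffness. Assuming negligible matrix load, tissue stress will be divided by the fibril area fraction obtained from the micrographs. Stiffness will be the maximum slope of this stress, after smoothing, against D, in MPa/nm. Any modulus quoted will be stiffness multiplied by D₀ and will thus depend slightly on the baseline.

Model and interpretation. All group comparisons will include preparation lot as a factor. Matching periods will not be taken as proof of matching molecular strain.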